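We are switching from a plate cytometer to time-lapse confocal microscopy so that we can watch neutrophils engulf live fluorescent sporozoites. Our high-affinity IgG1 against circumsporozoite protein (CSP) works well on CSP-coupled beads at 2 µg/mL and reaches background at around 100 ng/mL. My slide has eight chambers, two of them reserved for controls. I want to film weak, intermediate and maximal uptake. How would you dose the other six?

Live sporozoites can be taken up at antibody levels a hundredfold or more below those that work well on CSP beads, and that matters whichever instrument does the counting. Chambers dosed around 2 µg/mL could all look maximal, and some might show antibody-damaged parasites. Give the first chamber 125 ng/mL and make five successive fivefold dilutions, so that the middle pair receive 5 and 1 ng/mL. The true midpoint has not been established, so treat this slide as a pilot. If every chamber far exceeds the antibody-free control, dilute further.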